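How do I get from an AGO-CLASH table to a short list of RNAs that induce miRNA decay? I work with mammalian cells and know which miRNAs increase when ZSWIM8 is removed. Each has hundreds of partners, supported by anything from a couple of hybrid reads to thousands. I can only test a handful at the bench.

Rank by the strength of 3′ pairing, which is what usually induces decay. Hybrid counts also reflect expression and ligation efficiency, so sorting or thresholding on them can bury a trigger.

Extend peaks roughly 10 nucleotides upstream and predict the duplexes. Retain UTR and noncoding RNA sites that meet these conditions:

- The seed match is perfect.
- No more than seven consecutive mismatches follow it.
- At least six consecutive pairs fall within the miRNA's last 13 nucleotides.
- The seed match and the 3′-pairing segment each have positive vertebrate phyloP scores.

Compute minimum free energy against just the miRNA's 3′ region, and take about three expressed candidates per miRNA, starting with the most negative. Success varies among labs, so see whether this recovers known triggers in your data.

Look for two CRISPRi guides that raise the miRNA but not its passenger strand, then confirm by deleting the site, with and without ZSWIM8. Expect only a minority to validate, and expect to miss unconserved triggers or those with little 3′ pairing.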